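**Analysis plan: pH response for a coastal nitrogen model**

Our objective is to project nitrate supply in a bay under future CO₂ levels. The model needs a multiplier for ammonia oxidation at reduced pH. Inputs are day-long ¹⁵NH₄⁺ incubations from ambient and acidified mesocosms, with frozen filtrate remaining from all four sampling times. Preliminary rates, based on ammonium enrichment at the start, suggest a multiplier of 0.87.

We will first establish whether the multiplier differs from one. Unequal dilution by regenerated ammonium could yield 0.87 with oxidation unchanged, however precise the incubations, and every projection would inherit the error.

We will measure ammonium's ¹⁵N fraction in each archived filtrate and calculate each rate as the slope of ¹⁵N in nitrite plus nitrate divided by that bottle's time-averaged fraction. The corrected acidified-to-ambient ratio, with its confidence interval, will enter the model. If the filtrates prove unusable, we will designate 0.87 as apparent and also run projections with no pH effect.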